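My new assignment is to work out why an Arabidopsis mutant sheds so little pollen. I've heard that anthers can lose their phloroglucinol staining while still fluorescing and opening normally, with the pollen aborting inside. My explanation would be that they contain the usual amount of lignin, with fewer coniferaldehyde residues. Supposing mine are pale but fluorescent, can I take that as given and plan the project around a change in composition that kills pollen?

I can treat altered composition as the likely explanation for the stain, since phloroglucinol mainly detects coniferaldehyde residues. I can't take it as given. My eye could miss a moderate drop in fluorescence, and establishing either amount or composition needs chemical analysis.

The link to dead pollen is a further assumption. A gene can affect lignin and fertility separately, so even rescuing both wouldn't connect them. And the pattern I've heard about comes from cand1-3 in Col-0, a pleiotropic mutant, while some secondary wall mutants really do stay shut.

Fortunately, I can diagnose the poor shedding without settling the chemistry. I need toluidine blue sections spanning stages 11 to 13, with opening judged at the last, plus Alexander staining of intact anthers. Both get wild-type controls and at least three biological replicates. Split stomia and green, shrunken grains would show abortion, while sealed anthers with purple grains would show failed dehiscence.

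I'll build the project on those two checks, and write "altered lignin content or composition" until I have chemical measurements.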